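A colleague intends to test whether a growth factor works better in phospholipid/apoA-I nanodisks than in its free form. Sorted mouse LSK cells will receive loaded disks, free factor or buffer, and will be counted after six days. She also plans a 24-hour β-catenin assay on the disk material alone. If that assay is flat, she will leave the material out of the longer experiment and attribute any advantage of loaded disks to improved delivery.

The short assay would reassure her wrongly. Empty disks cause no measurable β-catenin rise in mouse LSK cells at 24 hours, yet by day six they increase both total cells and absolute LSK numbers over buffer. Outperforming free factor therefore does not in itself demonstrate improved delivery.

What makes the empty preparation active? The cause is unknown. It might be the disks themselves, and endotoxin is another possibility when the apoA-I is produced in E. coli. She need not resolve this first, because either explanation calls for the same control.

She should make empty disks alongside the loaded ones, using the same stocks, and keep them in the experiment for the entire culture. It makes sense to match the disk dose and keep residual detergent level across wells. She should compare absolute total and LSK counts, since proportions can miss expansion. A consistent excess over buffer will show that her carrier is active.

I would approve the plan once the factor's contribution is measured against six-day empty-disk wells.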